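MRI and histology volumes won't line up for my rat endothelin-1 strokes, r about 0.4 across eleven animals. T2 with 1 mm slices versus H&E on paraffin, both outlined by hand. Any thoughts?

The likeliest problem is that 1 mm slices are too coarse for these lesions. Endothelin-1 infarcts may span only two or three slices, so partial volume error can rival the differences between rats. Next time use contiguous 0.5 mm slices, with more averages to recover signal.

Timing comes next, and would be my first suspect if scanning and perfusion were days apart. T2 includes oedema in the first few days and can underestimate damage later, so perfuse straight after the final scan. Paraffin also shrinks tissue substantially and unevenly. Uniform shrinkage would not lower r, but variation between brains would.

With your existing data, express each lesion as a percentage of the contralateral hemisphere over the same extent in both methods. Also try contralateral minus surviving ipsilateral tissue, which allows for swelling and lost infarct core, though it is noisy for tiny lesions. Check the true section spacing, including discarded ribbons, and aim for eight to ten levels through each lesion.

Then retrace blind, thresholding T2 at about two standard deviations above the contralateral mean. Poor repeatability implicates outlining, improvement after normalising implicates shrinkage, and disagreement mainly in small lesions implicates slice thickness.

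Finally, with eleven rats, an r of 0.4 has a 95% interval of roughly −0.3 to 0.8, and similar-sized lesions depress it further. A Bland-Altman plot will tell you more about agreement.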